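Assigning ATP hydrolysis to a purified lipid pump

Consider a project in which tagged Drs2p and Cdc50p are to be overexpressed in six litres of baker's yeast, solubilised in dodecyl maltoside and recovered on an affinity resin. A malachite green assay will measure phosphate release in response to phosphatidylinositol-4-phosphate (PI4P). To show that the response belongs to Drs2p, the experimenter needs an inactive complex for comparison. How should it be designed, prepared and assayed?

The most important decision is which residue to change. For this complex, use E342Q, which alters the glutamate of the DGET dephosphorylation motif. It inactivates the pump while allowing Drs2p and Cdc50p to be purified in wild-type quantities.

Convention would suggest replacing the phosphorylated aspartate instead. However, that mutant, D560N, gives very low expression of both subunits, for reasons that are unknown. Six litres would provide far less complex than the wild-type culture, so equal portions of eluate would differ in protein content as well as in catalytic ability.

Place the E342Q allele and CDC50 on a single plasmid. Grow six litres, and follow the wild-type procedure through induction, solubilisation and elution. Then set up four reactions with equal amounts of complex, all containing phosphatidylserine: wild type and mutant, each with and without PI4P. For each protein, calculate:

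PI4P-dependent activity = rate with PI4P − rate without PI4P.

The mutant preparation will release some phosphate in both reactions, probably owing to a contaminating ATPase, but will show no detectable difference between them. Report that difference beside the wild-type value to assign the response to Drs2p.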